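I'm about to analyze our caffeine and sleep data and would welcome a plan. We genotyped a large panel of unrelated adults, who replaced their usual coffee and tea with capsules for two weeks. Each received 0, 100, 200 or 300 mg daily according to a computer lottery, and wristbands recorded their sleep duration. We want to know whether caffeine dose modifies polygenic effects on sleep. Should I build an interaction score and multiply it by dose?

Yes, multiply the interaction score by the actual assigned dose, and test it with robust standard errors.

I would advise differently if your exposure were habitual coffee drinking. That is heritable, and sleep could plausibly change how genes influence it. Intake would then contain a genotype-by-sleep term, so a product built from intake could predict sleep merely because sleep was already inside it. Robust errors cannot repair that bias. One would use intake's polygenic score in the product and examine both directions.

Your doses came from a lottery, so neither genes nor sleep had any say in them. The direction is known, and you can proceed as usual.

1. Set aside a random fifth of participants for testing, and use the rest for discovery. Keeping them separate prevents overfitted weights from looking like a finding.
2. Standardize sleep duration and dose. Choose covariates in advance, such as age, sex and ancestry components.
3. In discovery, fit sleep ~ aⱼGⱼ + dose + bⱼ(Gⱼ×dose) + covariates, where Gⱼ is the allele count at each variant.
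4. In the reserved group, compute S_add = ΣaⱼGⱼ and S_int = ΣbⱼGⱼ, and scale each to mean zero and unit variance.
5. Fit sleep ~ S_add + dose + S_int + S_int×dose + covariates, keeping all the main effects.
6. Test whether the product's coefficient is zero using heteroskedasticity-robust errors. Higher doses may make sleep more variable, which can make ordinary errors misleading.
7. Check false positive rates and power by simulating sleep on your own genotypes, with and without an interaction and with and without dose-dependent noise.

You can skip a genetic scan of dose, as genotypes cannot predict a lottery, and there is no reason to swap the traits. A significant product supports the conclusion that assigned caffeine dose modifies polygenic effects on sleep duration.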